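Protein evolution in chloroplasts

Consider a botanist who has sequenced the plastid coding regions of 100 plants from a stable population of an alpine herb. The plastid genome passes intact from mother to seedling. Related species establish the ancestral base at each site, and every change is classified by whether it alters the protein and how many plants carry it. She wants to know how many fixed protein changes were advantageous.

The adaptive count is a = kA − kS × PA/(PS + 1), where k denotes divergence, P polymorphism, A non-synonymous and S synonymous. The ratio must represent all non-adaptive fixations. Without recombination, these include slightly deleterious mutations carried by sweeps, whose signal lies at high frequency. The customary 15–75% window therefore tends to overstate adaptation.

Divide derived frequencies into low (L, under 15%), medium (M) and high (H, over 75%, unfixed). For each class, find R = PA/(PS + 1) and W, the mean of i × p(i), where p(i) counts variants in i plants, zeros included. Then obtain D1 = R(L) − R(M), D2 = WA(M) − WA(H) and D3 = 2WA(H) − WA(M) − WS(H) × R(all), resampling whole genomes for intervals.

| Pattern | Regime | Action |
|---|---|---|
| D2 strongly negative, D3 ≤ 0, any D1 | Background selection | Expect underestimates and consider asymptotic extrapolation. |
| D1 clearly positive, customary estimate positive | Hitchhiking | Use M and H. |
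| D1 near zero, D2 negative, D3 positive | Clonal interference | Use M. |

Because these rules derive only from idealised simulations, present both windows and their counts.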